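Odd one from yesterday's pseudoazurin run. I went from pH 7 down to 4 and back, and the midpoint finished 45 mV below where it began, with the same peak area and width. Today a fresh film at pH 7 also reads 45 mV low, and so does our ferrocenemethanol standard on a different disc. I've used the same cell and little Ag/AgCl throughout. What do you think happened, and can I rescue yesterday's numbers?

Your reference has almost certainly drifted 45 mV positive, since two unrelated couples on different electrodes read low by the same amount. The likeliest cause is chloride loss through the frit, which happens quickly in small electrodes. Roughly sixfold dilution would do it. A fouled frit or damaged AgCl coating is less likely.

Yesterday's numbers are probably partly recoverable:

1. Before disturbing the reference, measure it against a trusted one of the same type in KCl. Expect about +45 mV with yours on the meter's positive lead.
2. Refill it with the specified KCl, clear any bubbles, soak it overnight and recheck ferrocenemethanol. If the offset remains, replace the electrode.
3. Keep the opening pH 7 value if it matches earlier work, and add 45 mV to the closing value and today's readings.
4. For the points between, compare any pH values measured both down and up. If the discrepancies are proportional to the time between visits, apply a linear correction from the file timestamps, and report it. If they show a clear step, correct only the later points.
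5. Repeat pH 4 and two intermediate values to test the correction. If they disagree, or you need a publishable pKa, rerun the series.

In future, store the reference in its filling solution and check it before and after each titration.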